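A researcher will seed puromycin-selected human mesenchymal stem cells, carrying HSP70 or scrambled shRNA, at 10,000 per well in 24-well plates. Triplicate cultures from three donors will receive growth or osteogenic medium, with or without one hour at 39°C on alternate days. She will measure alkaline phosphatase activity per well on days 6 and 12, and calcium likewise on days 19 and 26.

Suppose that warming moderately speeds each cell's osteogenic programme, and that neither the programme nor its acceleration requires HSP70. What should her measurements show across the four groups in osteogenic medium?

Alkaline phosphatase rises early in osteogenesis and mineral accumulates later, so a faster programme brings both forward. If HSP70 is dispensable, this will happen with either shRNA.

Per-well readings also depend on cell number, so the pattern could change if warming or knockdown caused substantial cell loss or growth. However, an hour at 39°C is a mild, fever-range exposure, unlikely to kill cells even with reduced HSP70. The wells start with equal numbers of already selected cells and should approach confluence in roughly one to two weeks, narrowing modest growth differences before calcium is measured. Any baseline effect of knockdown is also shared by that line's warmed and unwarmed wells.

She should therefore see the four groups fall into two pairs. Both warmed groups should have higher alkaline phosphatase on day 6, and on day 12 unless activity has already peaked, followed by more calcium on days 19 and 26. Within each donor, knockdown and scrambled cultures should look broadly alike and gain similarly from warming.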